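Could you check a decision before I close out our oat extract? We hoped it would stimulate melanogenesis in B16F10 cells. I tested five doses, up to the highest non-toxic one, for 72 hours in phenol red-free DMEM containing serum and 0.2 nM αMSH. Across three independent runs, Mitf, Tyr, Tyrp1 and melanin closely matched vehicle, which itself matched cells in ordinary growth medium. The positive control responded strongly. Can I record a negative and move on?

Yes, record the negative. Flat results can mislead when B16F10 cells receive none of the αMSH that keratinocytes normally provide, because an extract that amplifies this signal then has nothing to act on. Your medium already contains 0.2 nM, which left the baseline unchanged, and your positive control shows there was room for a response.

Calculate 2^(−ΔΔCt) against your vehicle wells as usual, and give confidence intervals. Report no stimulation over the tested range, state the medium composition and exposure time, and start on the next extract.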